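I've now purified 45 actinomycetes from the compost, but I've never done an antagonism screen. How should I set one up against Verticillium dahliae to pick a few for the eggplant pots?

Use dual culture on agar, giving the actinomycetes a head start because they take several days to produce antibiotics.

1. Check that a few isolates and your Verticillium grow well on the same medium. Try PDA adjusted to pH 7, or ISP2, and use two fungal strains known to wilt eggplant, since sensitivity can differ.
2. Streak one isolate per 90 mm plate, 25 mm from the center, and incubate for five days at 28°C.
3. Add a central 5 mm plug from a growing Verticillium margin and move the plates to 22 to 24°C in the dark. Use three plates per pairing, in batches of 15 isolates with fungus-only controls and a non-antagonistic isolate as a baseline, and bag them loosely against drying.
4. Measure the fungal radius toward the streak at 14 and 21 days, and express the reduction as a percentage of the control radius. Note any loss of black microsclerotia, since these carry the disease over in soil.
5. Replate a plug from the facing edge of every colony, including controls, since even weak inhibitors may kill. No regrowth after two weeks suggests killing, unless the actinomycete carried over.
6. Repeat with the best ten on inhibition and regrowth.

For a faster screen of inhibition alone, spread 100 µL of a million conidia per mL, add plugs from ten-day actinomycete cultures, and measure clear zones after five to seven days. This also works when the two need different media.

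Choose about five that kill or inhibit consistently and sporulate well, as you'll need plenty of inoculum. Include both types, since killers may not protect plants better. Try them on eggplant seedlings without the pathogen first, because some Streptomyces stunt roots.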